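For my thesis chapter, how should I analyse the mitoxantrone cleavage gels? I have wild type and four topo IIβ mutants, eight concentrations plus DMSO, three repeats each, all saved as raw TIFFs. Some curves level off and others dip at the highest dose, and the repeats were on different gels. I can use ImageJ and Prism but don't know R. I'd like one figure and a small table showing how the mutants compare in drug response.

I'd quantify percentage cleavage in ImageJ, fit the rising part of each curve in Prism, and compare both potency and maximum cleavage. You don't need R.

Assuming a plasmid assay, draw identical lane boxes on the unsaturated raw TIFFs and use the gel analysis tool with one consistent baseline rule. Express linear DNA as a percentage of total lane signal, then subtract that enzyme's DMSO value. This corrects for loading and much of the variation between gels. If wild type was on every gel, also express each mutant relative to its own gel's wild type. Otherwise, pair by day where possible. Don't scale each curve to its own maximum, as that hides real differences.

The dip is expected, because mitoxantrone intercalates and suppresses cleavage at high concentrations. Check those lanes for smearing too, since multiple cuts also deplete the linear band. Apply one stated rule to every enzyme, such as omitting the top dose from the fit when it falls below the preceding dose in at least two repeats. A bell-shaped model has too many parameters for eight doses.

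Fit each repeat separately with Prism's three-parameter log(agonist) versus response model, with the bottom fixed at zero. Call the EC50 and plateau (Prism's Top) apparent values, since suppression can lower both. Compare log EC50 values, and separately the plateaus, by one-way ANOVA with Dunnett's test against wild type, matching by experiment if they were run together. If a mutant barely responds or never levels off, report its EC50 as not determined and compare cleavage at one dose on the wild-type rising limb.

For the figure, put representative gels above a plot of mean ± SD against log concentration, showing omitted points as open symbols. In the table, give geometric mean EC50 with its 95% confidence interval, fold change from wild type, maximum observed cleavage, plateau relative to wild type (mean ± SD) and DMSO cleavage. Describe a mutant as sensitive only if both potency and plateau are preserved. EC50 is relative to each enzyme's own maximum, so a mutant that cleaves very little can still have a normal or lower value. Before calling a low-cleavage mutant resistant, check its relaxation or decatenation activity, because a weak enzyme looks much the same.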